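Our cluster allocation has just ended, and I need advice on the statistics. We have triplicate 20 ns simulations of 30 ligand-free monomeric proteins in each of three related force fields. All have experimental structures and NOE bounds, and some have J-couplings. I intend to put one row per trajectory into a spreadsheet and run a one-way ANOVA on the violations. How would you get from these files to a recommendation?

That ANOVA treats replicates as independent and buries the force-field effect in variation between proteins. Per-trajectory scores also inflate violations, since NOEs describe ensembles. I would proceed this way.

1. Combine each triplicate, restraint by restraint, as R = [mean(r^−p)]^(−1/p), where r is a run's distance averaged with that same exponent. Your windows are probably a few tumbling times long, so try both p = 3 and p = 6.
2. Total max(0, R − bound) and divide by the full restraint count.
3. Read through the top violations. Several on one aromatic ring, for instance, may mean that its assignment should be ambiguous. Apply defensible changes to all three force fields and report both outcomes.
4. Add deviations in J-couplings, hydrogen bonds, surface areas and other structural measures, keeping the structural ones per run.
5. Fit mixed-effects models with force field fixed and protein random, nesting replicates for per-run metrics. Compare maximum-likelihood fits with and without force field by likelihood ratio, then test pairs with false discovery rate control.
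6. Refit without each protein and each replicate, since one unfolding case can create a winner.

Report effect sizes. If the metrics conflict, there may be no single best choice.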